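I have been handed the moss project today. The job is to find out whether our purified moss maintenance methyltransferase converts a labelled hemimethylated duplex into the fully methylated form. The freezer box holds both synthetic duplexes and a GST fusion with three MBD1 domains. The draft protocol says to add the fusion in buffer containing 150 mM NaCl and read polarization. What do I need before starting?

I first need the reader to tell my duplexes apart. At 150 mM NaCl, tandem MBD1 binds both about equally, probably through charge, so I could wrongly declare the enzyme inactive. I'll start detection at 400 mM NaCl and 1.5 µM reader, adding both after the reaction. Labs differ on how well this works, so I'll titrate both standards to several micromolar reader, from 150 to at least 400 mM salt. I'll keep a salt level that separates the dissociation constants while nearly saturating the product, and use reader near their geometric mean.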